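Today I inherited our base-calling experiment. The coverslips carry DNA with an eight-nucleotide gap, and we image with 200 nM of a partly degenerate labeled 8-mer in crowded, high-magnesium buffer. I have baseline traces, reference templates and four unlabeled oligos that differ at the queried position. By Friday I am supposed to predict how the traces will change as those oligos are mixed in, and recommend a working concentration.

The standard prediction would hold event length fixed and lower the arrival rate as gaps fill. Its weakness is that a matching oligo can also end events sooner, with no toehold designed in. I should expect a falling dwell curve over 100–600 nM.

I therefore need separate matched and single-mismatch series, each including zero. At every concentration C, I will refit the dwells, taking the population-weighted mean if there are two components. Then I will plot 1/τ against C and see whether 1/τ = 1/τ₀ + kC describes it, with k left free.

Arrival rate gets its own plot. Faster frames will tell me whether brief visits are slipping past the camera, and a closing probe-only movie will expose site loss.

Localizations per molecule combine frequency and duration, so I will recommend the concentration at which they best distinguish match from mismatch, trying threefold excess first. On well-sampled molecules, the most suppressive of the four oligos identifies the base.

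Displacement is an unproven explanation, and experience elsewhere is uneven. I must see the shortening on our reference templates before relying on it.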